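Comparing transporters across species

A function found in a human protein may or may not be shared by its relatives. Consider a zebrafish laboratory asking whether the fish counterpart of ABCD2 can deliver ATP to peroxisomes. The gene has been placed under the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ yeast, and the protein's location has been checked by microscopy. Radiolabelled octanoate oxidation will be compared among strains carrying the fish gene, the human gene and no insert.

Counts in this assay arise when octanoate is activated inside the peroxisome, using ATP and CoA, and then degraded. They also reflect what the cells were fed. Oleate, the conventional inducer, supplies oleoyl-CoA, which appears to compete with ATP at human ABCD2. A fish protein with similar preferences could therefore look inactive, even in washed cells.

The remedy is to follow a selective 0.5% glucose preculture with overnight growth at 28°C in 2% ethanol medium lacking added fatty acids and Tween 80. Induction is weaker, but sufficient.

Wash the cells and incubate them in sealed vials for one hour with 10 µM [1-¹⁴C]octanoate in glucose-free saline buffered at pH 6. Add perchloric acid and collect CO₂ overnight in NaOH. Sum the labelled CO₂ and acid-soluble products, divide by time and cell number, and compare with identically grown vector cells.

Competition is an inference from whole cells, and its extension to fish is an assumption. Test it by adding oleate to parallel cultures, which should reduce the gain. Confirm any gain with a peroxisomal ATP sensor before calling the function conserved.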